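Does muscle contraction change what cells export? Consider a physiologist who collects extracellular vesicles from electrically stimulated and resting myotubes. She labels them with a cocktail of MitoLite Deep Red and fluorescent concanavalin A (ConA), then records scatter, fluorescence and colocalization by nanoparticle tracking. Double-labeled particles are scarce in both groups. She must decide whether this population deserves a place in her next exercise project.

The customary analysis compares double-positive fractions directly, assuming that dyes with unrelated targets act independently. For this pair, that assumption is unsafe. Applied as a cocktail, ConA can suppress MitoLite detection almost completely, making two different groups look equally empty.

The decision should wait for fresh staining. Vesicles are first incubated with MitoLite at room temperature, away from light. ConA follows without a wash, and the sample is diluted and read after roughly two hours altogether. The ideal delay remains unsettled, but one hour is a practical first choice.

Each group also requires single-dye aliquots matched for volume, concentration and exposure. A channel's positive fraction is its fluorescent concentration divided by the scatter concentration, and its retention is the dual-stain fraction divided by the single-stain fraction. Expect to keep about two-thirds or more of the MitoLite positives, although the evidence is limited. Check ConA too, since its signal can shift. Losses larger than replicate variation call for a longer delay or less ConA. Only after these checks can scarcity justify dropping the population from the project.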